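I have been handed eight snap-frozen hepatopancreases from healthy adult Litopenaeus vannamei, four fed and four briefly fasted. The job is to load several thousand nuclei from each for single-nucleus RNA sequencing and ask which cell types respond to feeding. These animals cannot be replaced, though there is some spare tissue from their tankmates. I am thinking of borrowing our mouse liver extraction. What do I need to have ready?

The liver protocol contains Tween-20, and bench experience with this frozen tissue is that such preparations come out unusable. Handling or digestive enzymes could be responsible, so I need speed and ice as well as a detergent-free buffer.

My stock will be 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. Mincing buffer takes 2 mL stock, 20 µL 2% BSA and 1.86 mL nuclease-free water. Wash is half-strength stock with 40 U/mL RNase inhibitor.

I'll drop 25 mg, still frozen, into 1 mL cold mincing buffer, snip for a minute, and pipette for 30 seconds each with a P1000 and P200. After 40 and 20 µm strainers, I'll rinse with 1 mL mincing buffer, add 3 mL wash, spin at 500 g for five minutes at 4°C and resuspend in 500 µL wash.

Smooth nuclei can still give a failed library. I'll therefore count intact nuclei per milligram from three tankmates, split with and without 0.03% Tween-20, and check RNA and a small sequencing run before touching the eight. Unless detergent does at least as well, it stays out, and I'll keep part of each organ frozen.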